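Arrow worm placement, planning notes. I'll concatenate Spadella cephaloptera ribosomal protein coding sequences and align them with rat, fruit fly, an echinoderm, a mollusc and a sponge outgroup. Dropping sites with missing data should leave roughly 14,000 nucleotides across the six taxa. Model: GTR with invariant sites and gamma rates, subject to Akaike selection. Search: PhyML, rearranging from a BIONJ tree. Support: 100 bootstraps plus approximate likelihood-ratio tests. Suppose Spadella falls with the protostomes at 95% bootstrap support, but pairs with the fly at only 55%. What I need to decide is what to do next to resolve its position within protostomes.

If I picture myself as one of these ribosomal protein genes, the minutes of extraction and sequencing leave my message essentially unchanged. The wait that matters is the more than 500 million years since these lineages split. My protein has been tightly conserved, but my third codon positions have been overwritten repeatedly and have drifted towards my host's base composition. By the time I'm read, many of my sites no longer record that brief ancient branching. That could easily produce 55% support, or pull me towards another fast-evolving lineage such as the fly.

Could the BIONJ starting tree trap me beside the fly? The search would have to miss a better arrangement, but six taxa allow only 105 unrooted trees. Within a protostome group of three there are just three arrangements, each one rearrangement from the others. PhyML will compare them readily, so changing the start should achieve nothing.

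Stepping back to the plan, I'd accept protostome affinity as supported and treat the fly pairing as unresolved. With only a fly and a mollusc, I can't properly distinguish membership of either major group from a position outside both. My next step is to add taxa, especially rotifers, gnathostomulids, annelids, a priapulid, slowly evolving arthropods, more chaetognaths and a cnidarian outgroup. I'd add more verified orthologues, tolerate some missing data, and analyse amino acids under a site-heterogeneous model, checking that the placement survives removal of the fastest sites. More bootstraps or starting trees won't supply the missing signal.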